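A yeast geneticist would naturally assume that leaving a polymerase switched on continuously is a fair test of how well silenced DNA keeps it out. In fact, protection is strong in the first hours and much weaker after prolonged exposure, possibly because the enzyme exploits occasional openings.

Holding yeast in meiotic arrest also flatters a struggling process. Some mutants that make few DNA breaks regain their chromosome pairing structure, probably because breaks continue to accrue, and so seem nearly normal. In each case, extra time compensates for low efficiency.

Exercise.

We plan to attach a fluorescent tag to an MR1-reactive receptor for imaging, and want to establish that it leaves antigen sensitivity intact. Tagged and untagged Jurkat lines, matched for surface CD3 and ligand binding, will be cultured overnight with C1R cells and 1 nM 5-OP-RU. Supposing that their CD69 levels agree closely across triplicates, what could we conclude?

Solution. The claim concerns efficiency, but the measurement is an accumulated total, and totals converge when the faster process runs into a limit. A tag that hampered signalling would be like the silencing or the mutation, with the night supplying time to overcome it. We could conclude that the tagged receptor responds. Calling the tag harmless could mean building an imaging project on an impaired receptor.

Compare CD69 at about 4 hours instead, since an overnight match is compatible with a roughly tenfold difference in early sensitivity. Test both lines across 0.0001–1 nM ligand, with anti-CD3 controls of the same duration. A harmless tag should give overlapping curves. If they do overlap, confirm with an earlier sample or CD3ζ phosphorylation before accepting the construct.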